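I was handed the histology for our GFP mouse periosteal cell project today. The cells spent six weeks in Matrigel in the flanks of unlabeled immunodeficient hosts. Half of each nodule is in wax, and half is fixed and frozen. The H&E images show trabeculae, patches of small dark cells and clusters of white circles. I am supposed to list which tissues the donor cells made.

My instinct is to label those circles fat, but all I know is that they look empty. Dissolved lipid and lingering Matrigel can both leave that appearance, so I could be crediting the cells with their own carrier.

I will put perilipin on the wax sections and Oil Red O on the frozen ones, where lipid survives. Each run needs a fat pad prepared the same way. Perilipin rims supported by red droplets will mean adipocytes. Two negatives with working controls will mean non-adipocytic spaces, probably gel, although I will not have shown that directly. Until then, my label is "clear vacuolar spaces of undetermined identity."

The dark patches could be inflammatory infiltrate. I will compare them with native marrow for megakaryocytes, mixed blood precursors and sinusoids before writing "marrow-like." Flow cytometry for progenitors will have to wait for fresh grafts.

Only then will I assign origin, pairing GFP with osteopontin and with any perilipin signal. I expect the blood cells to belong to the host.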